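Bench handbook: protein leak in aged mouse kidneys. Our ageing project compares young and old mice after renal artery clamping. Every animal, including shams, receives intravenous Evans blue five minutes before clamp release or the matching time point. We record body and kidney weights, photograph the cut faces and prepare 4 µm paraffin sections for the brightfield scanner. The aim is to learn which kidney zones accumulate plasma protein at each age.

1. Confirm leak from blue parenchyma in the photographs and swelling from 100 × kidney weight / body weight. These provide a check on the histology.
2. Map the leak by albumin immunohistochemistry with diaminobenzidine (DAB). Counting blue tubules can miss nearly all of it, because leaked dye can be invisible in thin sections of a dark blue kidney.
3. Titrate the antibody until shams stain only lightly, in vessels and small tubular droplets, so that normal albumin is recognizable.
4. Quench endogenous peroxidase and run no-primary and DAB-only controls on injured tissue, because hemoglobin also turns DAB brown.
5. Report the percentage of tubules per zone with brown lumens or diffusely brown cytoplasm. Exclude vessels and reabsorption droplets, which stain without injury.
6. Trace reperfusion on an adjacent unstained section. Blue red cells arrived after injection. Unstained capillaries suggest failed reflow and cannot establish an intact barrier.

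Evidence for the dye's invisibility is limited, qualitative and from rats, so compare both slides from your bluest mouse kidney first.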